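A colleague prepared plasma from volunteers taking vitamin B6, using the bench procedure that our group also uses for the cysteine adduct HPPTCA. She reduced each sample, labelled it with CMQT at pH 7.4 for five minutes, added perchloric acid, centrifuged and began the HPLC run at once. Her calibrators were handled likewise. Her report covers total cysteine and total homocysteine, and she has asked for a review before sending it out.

Prompt injection causes trouble when HPPTCA is being quantified. That compound is labelled by leftover CMQT only after acid is added, and its peak needs about five hours at room temperature to level off. This report, however, concerns total cysteine and homocysteine. Both finish labelling within minutes at pH 7.4, and the slowly forming HPPTCA derivative elutes separately, leaving the cysteine peak almost unchanged. Waiting would therefore add nothing. Her timing was appropriate, and she can read the concentrations from her calibration curves and send the report after the usual quality checks.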